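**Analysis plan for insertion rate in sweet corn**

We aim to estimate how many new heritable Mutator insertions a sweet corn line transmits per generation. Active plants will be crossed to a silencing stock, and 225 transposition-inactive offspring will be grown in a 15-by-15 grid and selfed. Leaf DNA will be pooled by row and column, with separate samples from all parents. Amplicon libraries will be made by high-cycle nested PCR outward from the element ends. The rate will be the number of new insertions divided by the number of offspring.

The estimate depends chiefly on which sites we count. In maize libraries of this kind, about a quarter of sites have reads from one end, and abundance spans several hundredfold among insertions. The unevenness may come from differences in amplification efficiency or from failure to align one flank. Requiring both junctions and typical abundance would therefore risk a substantial underestimate. Insertions detected in both pools usually agree within twofold, so we will rely on recurrence.

1. We will sample opposite leaves for rows and columns, in the expectation that somatic events will rarely reach both. Calls at intersections of pools showing signs of residual activity will receive extra scrutiny.

2. We will move reverse-read starts eight bases left, sum the ends, normalize by pool totals, and record our own end bias.

3. We will call sites in exactly one row and one column, with no requirement for two ends, typical abundance or twofold agreement. Sites only in rows or only in columns will be excluded as putatively somatic. Those in several of each will be genotyped.

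4. We will remove sites seen in a parent from either end, even weakly, since an overlooked parental insertion could be scored as new.

5. We will count the remaining one-ended or weak calls and test about 20, alongside about 20 strong, two-ended calls, by locus-specific PCR. Each test will include both parents and several selfed progeny, because the insertions will segregate.

6. We will calculate the rate as accepted new insertions divided by 225, counting a shared new insertion once per carrier. We will report it as a rate of detected insertions, since agreement between pools does not measure dropout from one.

If one-ended and weak calls confirm about as often as strong calls, all will enter the numerator. Otherwise, we will count only the individually confirmed members of that class.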